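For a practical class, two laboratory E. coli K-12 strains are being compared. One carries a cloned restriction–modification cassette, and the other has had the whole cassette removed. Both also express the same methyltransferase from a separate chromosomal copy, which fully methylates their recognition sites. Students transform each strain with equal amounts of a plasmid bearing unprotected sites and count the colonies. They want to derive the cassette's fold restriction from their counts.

Transformation efficiency is the product of DNA entry and survival through each barrier, so shared factors cancel in a ratio. Cancellation can fail when a deletion abolishes methylation and thereby releases a methylation-dependent nuclease. Here the separate methyltransferase copy keeps both strains methylated, so the ordinary deletion comparison holds. Let A be the shared efficiency and R the fold restriction. The deletion strain yields A transformants per microgram, and the cassette strain yields A/R. Dividing the first by the second gives R. Calculate its interval from replicate log efficiencies, then back-transform.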